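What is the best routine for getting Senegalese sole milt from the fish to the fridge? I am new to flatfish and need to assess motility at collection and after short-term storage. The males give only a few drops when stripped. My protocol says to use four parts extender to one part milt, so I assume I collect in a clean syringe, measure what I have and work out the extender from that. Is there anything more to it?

Reverse the order, so that the extender is in the syringe before the milt is. With sole you will get urine in practically every sample, and it seems to switch the sperm on early by changing osmolality and pH. The few minutes you spend transferring and measuring are enough to reduce motility and leave fewer samples alive after storage. Picking out clean-looking drops just throws away usable sperm.

You can still get your ratio right. Make a low guess at the yield and preload four times that much modified Leibovitz, say 200 µL for 50 µL, with no air gap at the tip. Pull each drop into it the moment it shows, urine and all, and mix gently. If the syringe ends up at 270 µL, you collected 70 µL and need 280 µL of extender altogether, so add another 80 µL.

Keep the sample over ice, then at 4°C, and judge it by how it swims in seawater. It will still decline noticeably within six hours, so use it early and retest anything you have stored.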